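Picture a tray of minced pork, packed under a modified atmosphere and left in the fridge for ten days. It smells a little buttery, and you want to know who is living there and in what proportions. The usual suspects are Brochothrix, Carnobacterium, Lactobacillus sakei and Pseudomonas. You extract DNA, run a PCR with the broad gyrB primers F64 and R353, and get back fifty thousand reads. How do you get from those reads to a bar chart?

Most people keep only true gyrB, reasoning that one single-copy gene gives a fair count, and so throw away most of their Brochothrix and Carnobacterium. You see, these primers also pick up a paralogue, parE. It provides about four-fifths of Brochothrix reads, so that count drops fivefold, while Pseudomonas loses nothing. Instead, identify both genes, add them within each species, and divide by the sample's combined total. Should you halve the sum? No, because species rich in parE don't tend to come out inflated. Even your summed chart is approximate, and Brochothrix may remain well underrepresented.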